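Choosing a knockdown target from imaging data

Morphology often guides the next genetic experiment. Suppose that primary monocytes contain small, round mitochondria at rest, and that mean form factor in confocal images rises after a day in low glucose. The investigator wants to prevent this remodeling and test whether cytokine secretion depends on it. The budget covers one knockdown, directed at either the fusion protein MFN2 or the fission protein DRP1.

The choice should wait until mitochondrial size is known. MFN2 seems the natural target because higher form factor usually suggests fusion. However, the index, perimeter²/(4π × area), is already near its minimum of 1 in round organelles. One that pinches into two equal touching circles scores 2, so division could produce the same rise.

Confirm the baseline and inspect high-scoring objects for buds or clusters. Then fix both groups for transmission electron microscopy at the time used for confocal imaging. Measure the greatest edge-to-edge distance of about 100–150 profiles per condition across several donors. Compare donor means and full distributions, since sectioning angle affects each profile.

A shift toward smaller profiles is consistent with fragmentation and favors testing DRP1. Longer profiles, together with continuous tubules, favor testing MFN2. If size does not clearly change, the images justify neither choice.

Experimental support for the reversed reading is limited, and live imaging is needed to see whether budding actually occurs. In cells that begin with tubular networks, fragmentation generally lowers form factor as expected.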